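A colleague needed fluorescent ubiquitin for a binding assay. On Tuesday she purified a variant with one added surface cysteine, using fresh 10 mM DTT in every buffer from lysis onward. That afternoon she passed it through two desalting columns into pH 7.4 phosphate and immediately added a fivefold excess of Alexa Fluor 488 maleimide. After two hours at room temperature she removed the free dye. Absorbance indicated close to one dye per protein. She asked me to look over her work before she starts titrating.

Her preparation is sound, and she can go ahead.

This chemistry goes wrong when an exposed cysteine oxidizes to a disulfide dimer, typically during storage without reductant. Such a dimer occasionally resists TCEP, and a long incubation then lets the dye attach to lysines. Her protein, however, was in fresh 10 mM DTT from lysis until minutes before labeling. It had no real opportunity to dimerize, and nothing depended on TCEP breaking a disulfide. There is no reason to screen reductants or remake the batch.

I went through the ordinary steps in order.

1. The protein was kept reduced during purification, which leaves its only cysteine available to react.
2. The DTT was removed thoroughly. This matters because its thiols would consume maleimide, and two desalting passes are a sensible precaution.
3. Dye was added at once, leaving little time for air oxidation.
4. The reaction used five equivalents for two hours near neutral pH. Thiols react rapidly under these conditions, while amines contribute little.
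5. Free dye was removed before the spectrum was taken, so it should not inflate the estimate of incorporation.
6. Dye concentration is the absorbance at 493 nm divided by 72,000 M⁻¹ cm⁻¹ and the path length in centimeters. Dividing that by protein concentration gives dyes per protein. Ubiquitin has no heme to correct for, but it absorbs weakly at 280 nm, so an independent protein assay is the better source for the denominator.

A ratio near one after this short reaction is what ordinary cysteine labeling should give. She should freeze aliquots protected from light, hold the probe concentration fixed, and titrate in the binding partner. A buffer blank and competition with unlabeled ubiquitin complete the usual controls, after which she can fit the binding curve as planned.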